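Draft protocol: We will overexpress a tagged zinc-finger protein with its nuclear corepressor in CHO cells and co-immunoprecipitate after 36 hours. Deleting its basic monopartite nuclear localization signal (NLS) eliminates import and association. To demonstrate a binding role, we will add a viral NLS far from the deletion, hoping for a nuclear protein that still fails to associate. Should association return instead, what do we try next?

Comments: The test condition may resupply what was removed, and compensation makes a working component seem idle. Inhibitors that reduce interferon signalling can appear harmless to blood stem cells in albumin medium, possibly because cytokines there replace the signal.

Here the viral NLS possibly replaces a basic binding contact, although evidence is sparse. You could abandon a correct hypothesis.

Rescue, even from afar, wouldn't show an import-only role, so stay with the motif:

1. In wild type, without any added NLS, locate the core's third residue, which matters least to importin.
2. Make an alanine and a milder substitution there.
3. Verify that both remain nuclear.
4. Co-immunoprecipitate beside wild type and the deletion. Lost association supports a role beyond import, while retained association leaves it unsettled.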